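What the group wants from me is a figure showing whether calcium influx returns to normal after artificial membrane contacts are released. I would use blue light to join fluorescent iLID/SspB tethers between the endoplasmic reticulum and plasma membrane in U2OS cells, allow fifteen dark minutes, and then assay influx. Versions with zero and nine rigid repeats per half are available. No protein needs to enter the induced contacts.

I could mistake continued tethering for a lasting calcium effect. In U2OS cells, longer spacers build bigger contacts that clear more slowly and leave more behind. Even without a spacer, half-times run to several minutes.

Before giving both versions one delay, I'd need to compare equally fluorescent cells, recording at least five of the slower half-times and fitting exponential decays with free plateaus. But reversibility is my priority, and protein access is irrelevant. I'll take the zero-repeat tether and start the calcium assay once contact area is back at baseline.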